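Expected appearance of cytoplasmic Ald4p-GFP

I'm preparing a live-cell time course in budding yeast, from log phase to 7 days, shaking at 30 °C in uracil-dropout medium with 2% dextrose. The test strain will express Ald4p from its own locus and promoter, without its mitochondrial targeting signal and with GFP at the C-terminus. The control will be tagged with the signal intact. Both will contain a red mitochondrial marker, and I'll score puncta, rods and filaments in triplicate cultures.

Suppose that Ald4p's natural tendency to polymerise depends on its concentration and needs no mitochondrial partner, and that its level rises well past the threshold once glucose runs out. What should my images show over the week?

Besides location, the main difference between your strains is the volume the protein occupies. The mitochondrial matrix is only a small fraction of the cell, so equal expression gives a much lower concentration in the cytosol, roughly tenfold lower or more. Sharing a promoter doesn't cancel that. However, you are supposing that the level rises well past the threshold, so dilution should mainly affect when assembly begins and how extensive it becomes.

The truncated protein also folds without mitochondrial chaperones, and the matching GFP tag doesn't control for that. Could it simply collect in permanent inclusions? A large share would need to misfold, which seems unlikely. The targeting sequence is normally cleaved anyway, so your protein closely resembles the mature enzyme, and it is expressed from its own locus. Inclusions also tend to be rounded or irregular, making them a poor explanation for straight rods and long filaments. A few puncta in old cultures will be ambiguous, but they shouldn't dominate the picture.

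I would expect dim, mostly diffuse cytoplasmic fluorescence in log phase, while glucose represses ALD4. As glucose runs out, around the first day, cells should brighten and develop puncta and short rods. Over roughly days 2 to 7, rods and longer filaments should become common and then level off, with a diffuse pool remaining. These structures should lie apart from the red mitochondria. The control should also brighten and assemble, possibly earlier, but its structures should stay within the mitochondrial marker.

Your plan should show this as it stands. If you want direct evidence of reversibility, transfer some late culture into fresh glucose medium, where the assemblies should recede as growth resumes and the Ald4p concentration falls.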